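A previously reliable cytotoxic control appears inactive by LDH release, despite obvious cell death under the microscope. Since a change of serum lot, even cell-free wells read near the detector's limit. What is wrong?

The new serum lot almost certainly contains much more LDH than the old one. Serum carries active enzyme, particularly if haemolysed, and your background is now so high that LDH from dying cells has no room to register. The cytotoxic control is still working, as the microscope shows.

To confirm this, run cell-free wells containing serum-free medium, medium with the new serum and, if any remains, medium with the old serum. Test the new lot at 1, 2, 5 and 10%. A signal that climbs with serum concentration settles it within an hour. If serum-free medium also reads high, test the reagent with PBS alone, then replace the reagent if that is high or the medium if it is low.

The simplest fix is to return to the old lot or choose another with low background. Otherwise, reduce serum to 1 to 2% during treatment, checking that the cells tolerate it and that the control's potency holds, since less protein can mean more free compound. If the cells need full serum, dilute the supernatants five to tenfold in assay buffer or shorten development. That brings readings into range, although it will not improve the ratio of signal to background. Heat inactivation at 56 °C for 30 minutes may help, but often removes only part of the activity.

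On the next plate, include medium-only blanks, untreated cells and a maximum-release control lysed with the kit buffer or about 1% Triton X-100, all in matching serum. Read every five minutes before adding stop solution to find the linear range, and aim for maximum release at least three times the untreated signal. If you cannot get that window, switch to an ATP assay or a membrane-impermeant DNA dye, neither of which depends on LDH.

Subtracting the blank will not rescue the saturated plates, so repeat those experiments unless you have recent, refrigerated supernatant to dilute and reassay. Before buying the next serum lot, request a sample and run the cell-free test.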